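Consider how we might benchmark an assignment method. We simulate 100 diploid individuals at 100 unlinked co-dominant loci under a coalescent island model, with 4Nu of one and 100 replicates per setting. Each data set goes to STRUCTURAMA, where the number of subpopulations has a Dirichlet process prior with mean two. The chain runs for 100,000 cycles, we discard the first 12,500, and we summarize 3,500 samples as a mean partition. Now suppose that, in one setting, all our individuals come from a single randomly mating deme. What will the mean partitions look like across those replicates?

We expect the mean partition to place all 100 individuals in one cluster, since every genotype is drawn from the same allele frequencies.

We might wonder, though, whether the method will carve chance variation into groups. Any finite sample contains individuals who happen to resemble one another, and our prior, with its mean of two, gives substantial weight to subdivision. For a false split to survive, its improvement in fit would have to outweigh the cost of giving the new cluster its own allele frequencies at every locus. Because those frequencies are integrated out, the model charges that cost automatically.

With 4Nu of one, we have roughly six alleles per locus, usually at quite uneven frequencies, so the pooled sample predicts an individual's genotype much better than a new cluster does. We could find a split that looks attractive at a few loci, but the loci are unlinked and mating is random, so the others will not favour the same grouping. Summed over 100 loci, the evidence against splitting overwhelms the mild prior preference. Moreover, an individual that briefly wanders into its own cluster will not alter the mean partition, which reflects the groupings that persist across our 3,500 samples.

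We should therefore see a single cluster containing everyone in all or nearly all of the 100 replicates, with a distance from the true partition of essentially zero and the posterior concentrated on one subpopulation.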